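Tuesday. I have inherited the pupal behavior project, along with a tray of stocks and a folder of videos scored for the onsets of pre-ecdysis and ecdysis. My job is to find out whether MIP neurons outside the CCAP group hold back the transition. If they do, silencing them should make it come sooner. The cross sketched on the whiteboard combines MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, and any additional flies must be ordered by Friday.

Which cells can I least afford to silence? I'll list them by segment. The ones that start ecdysis sit in abdominal neuromeres 1–4 and make CCAP, MIP, allatostatin CC and both bursicon subunits. There are also CCAP/MIP cells in 8–9, but 1–4 come first for my readout.

The whiteboard cross assumes that the CCAP promoter supplies enough Gal80 to block this driver. In fact, CCAP-Gal80 leaves some MIP-Gal4 activity in exactly those cells. Silencing them stretches a wait of roughly ten minutes beyond an hour, or prevents the switch, so even a little Kir2.1 might eat into the acceleration I am looking for. That bias is an inference, and I have no size for it.

Any marker on my list could supply the promoter. Burs-Gal80 and Pburs-Gal80 both suppress MIP-Gal4 in 1–4, so I'll order both and begin with Pburs, the narrower one.

What do I lose? The cells in 8–9 are mapped as bursicon-negative, so they should stay silenced, and I cannot yet attribute an effect solely to non-CCAP neurons. To protect them too, I can try CCAP-Gal80 together with Pburs-Gal80, an untested combination that needs its own validation.

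Next I'll put each candidate with MIP-Gal4 and UAS-mCD8-GFP and stain for GFP and CCAP. I want peptide without GFP in the protected cells, checked in every relevant segment, and GFP still present in my targets. A check with CCAP-Gal4 would not answer this. I'll dissect at pupal ecdysis, since the ranking comes only from qualitative staining of wandering larvae.

Finally, I'll time pre-ecdysis onset to ecdysis onset with each Gal80, with none, and in parental controls. If the lines disagree, I need the images to weigh leakage against coverage. Even an early switch won't prove full protection, because CCAP-Gal80 animals switch early despite their leak.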